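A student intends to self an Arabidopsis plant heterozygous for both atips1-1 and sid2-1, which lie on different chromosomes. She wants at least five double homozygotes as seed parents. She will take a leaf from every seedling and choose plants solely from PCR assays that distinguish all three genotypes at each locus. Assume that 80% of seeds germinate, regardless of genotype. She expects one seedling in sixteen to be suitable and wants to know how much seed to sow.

Question 1. Is one in sixteen the right expectation for her plan?

Answer. Yes. Each locus gives one quarter mutant homozygotes, and the loci assort independently, so the double homozygote frequency is 1/4 × 1/4 = 1/16.

Plans for this pair of mutations go wrong when they rely on lesions and assume that suppression is recessive. One copy of sid2-1 prevents visible lesions in atips1-1, which makes lesioned plants scarcer than expected and lets heterozygotes pass for double homozygotes. She is counting and choosing by PCR alone. Dominance affects how a genotype looks, and leaves its Mendelian frequency unchanged, so her usual calculation stands.

Question 2. How many seeds should she sow to be about 97.5% confident of getting five?

Answer. Eighty seedlings would give five on average, but would often fall short. She should choose N so that the expected count minus two standard deviations reaches her target:

Np − 2√(Np(1−p)) ≥ 5, with p = 1/16.

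At N = 192, the expected count is 12 and the standard deviation is √11.25, or about 3.35. The lower bound is about 5.3, which is enough. Allowing for germination gives 192/0.8 = 240 seeds.

Question 3. What should she do with the seedlings, and is any lesion test needed?

Answer. No lesion test is needed, because none of her decisions depends on appearance. She should number the seedlings, extract DNA from each and run the assay for one locus. About 48 of 192 will be homozygous mutant there. Running the second assay on those should leave about twelve double homozygotes.

She should go ahead with 240 seeds, keep at least five plants that are homozygous mutant in both assays, and collect their selfed seed as her double-mutant lines.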